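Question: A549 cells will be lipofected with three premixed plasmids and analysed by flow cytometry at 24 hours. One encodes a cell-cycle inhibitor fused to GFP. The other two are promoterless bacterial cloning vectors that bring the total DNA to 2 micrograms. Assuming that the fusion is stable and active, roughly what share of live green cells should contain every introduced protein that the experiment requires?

Model answer: Essentially all of them. The design resembles those in which one label is trusted to cover more than it measures. In mouse cortex, for example, small tracer injections miss some neurons, which are then wrongly classed by default. With three expression plasmids, only about half of expressing A549 cells detectably express all three, so a single marker admits incomplete cells and weakens the apparent effect.

That error needs a required product that can be absent while the marker is present. Here there is none. Two plasmids are merely filler, and the only required protein is itself fluorescent. Gate live single cells on GFP against a mock-transfected control, and analyse them as cells containing the inhibitor.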